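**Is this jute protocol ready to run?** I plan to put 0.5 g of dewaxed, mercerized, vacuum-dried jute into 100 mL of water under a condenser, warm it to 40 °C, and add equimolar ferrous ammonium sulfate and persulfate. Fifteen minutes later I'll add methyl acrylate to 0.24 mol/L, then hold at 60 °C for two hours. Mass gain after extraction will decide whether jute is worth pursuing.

**Best answer.** Your reagents get very little time to penetrate a compact, dried material. When a treatment reaches only the outside, the whole sample looks unresponsive. Protein analysts meet something similar: a brief acid treatment that suits several bacteria reveals far fewer protein fragments from *Staphylococcus aureus*, possibly because its wall stays partly intact.

Drying may have left your jute similarly closed to monomer and initiator. Grafting would come out low, and you could drop a good fiber.

With dried, mercerized citrus cellulose, a day in water makes the difference between almost no grafting and over 80%. Jute needs its own check. Stir replicate portions in their 100 mL for 24 hours at room temperature, graft without draining, and compare with your present procedure. If soaking helps, lengthen it until the gain plateaus. Settle this before cutting the iron or fitting a nitrogen line, since neither improves the citrus reaction.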